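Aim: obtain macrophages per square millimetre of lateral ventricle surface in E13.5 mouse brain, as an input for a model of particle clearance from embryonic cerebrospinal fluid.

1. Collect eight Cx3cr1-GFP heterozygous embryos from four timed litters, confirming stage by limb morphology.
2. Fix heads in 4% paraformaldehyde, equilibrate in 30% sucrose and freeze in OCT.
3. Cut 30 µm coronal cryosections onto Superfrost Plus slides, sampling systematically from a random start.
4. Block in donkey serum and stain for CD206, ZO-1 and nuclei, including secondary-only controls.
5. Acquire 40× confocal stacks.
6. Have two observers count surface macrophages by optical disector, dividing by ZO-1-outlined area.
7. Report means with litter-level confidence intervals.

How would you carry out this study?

A macrophage on the embryonic ventricular surface sits on the fluid side of the neuroepithelium, held by limited contacts rather than surrounded by tissue. Fixation should strengthen those contacts, but the cell still has little support. Cutting may sever its attachment, and once the section thaws and the OCT dissolves, it faces an open space through every blocking, antibody and washing step. The charged slide holds the tissue well but may not retain a small cell projecting into the lumen.

Surface macrophages could therefore wash away while parenchymal cells remain, leaving convincing sections with a falsely low density. Both observers would agree, and the disector cannot correct for missing cells. The clearance model would then underestimate capacity or, if fitted to measured clearance, overestimate uptake per cell.

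Cell identity is a smaller concern. CD206 may miss some surface cells, but the Cx3cr1 reporter provides a second label, and ZO-1 shows which side of the boundary each occupies. One functional Cx3cr1 copy is unlikely to alter numbers greatly. Sucrose protection and frozen sectioning should cause modest lateral shrinkage, and confocal stacks allow the curved surface area to be measured. None of these justifies a redesign.

Retention needs testing against tissue whose ventricular surface has never been exposed to washing. Simply opening the ventricle for a flat mount could dislodge the same cells, whereas an intact head keeps them enclosed.

I would carry out the study with one precaution. Before the main series, image a few fixed littermate heads with the ventricles unopened, using an aqueous clearing method that preserves GFP, and compare wall-associated GFP cell density with that in stained sections, allowing for tissue size changes. If sections give clearly lower values, take the model input from intact heads. I consider cell loss a substantial risk, but its size is uncertain until this comparison is made.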